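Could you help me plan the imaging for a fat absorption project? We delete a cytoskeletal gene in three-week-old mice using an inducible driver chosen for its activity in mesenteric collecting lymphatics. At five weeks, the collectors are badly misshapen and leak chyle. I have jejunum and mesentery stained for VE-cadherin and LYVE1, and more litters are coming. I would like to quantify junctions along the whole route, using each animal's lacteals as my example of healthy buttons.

A lacteal's junction pattern arises from both its own cells and the condition of the vessels receiving its lymph. Severe collector disruption can disorganize buttons in genetically intact capillaries within two weeks, with no added challenge. Your mutant lacteals therefore cannot define healthy buttons, and using them could hide part of the phenotype.

1. Map recombination with a reporter in both gut and mesentery, induced at three weeks.

2. Record whether each segment is recombined and whether it empties into a damaged vessel. Most importantly, take your baseline from the same segments in tamoxifen-treated, Cre-negative littermates.

3. Recognize lacteals by their blind ends within villi, and collectors by valves and position. LYVE1 can mislead you because mutant collectors may acquire it.

4. Sort collector junctions into linear, thick or reticular, jagged, and discontinuous classes, and compare the fractions per mouse. For lacteals, compare button length, spacing and orientation with control ranges. Gaps are normal there. Look for irregular staining, and do not presume a switch to orderly zippers.

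5. If your driver spares lacteals and they still change, a similar defect after pan-lymphatic deletion would not prove that they need the gene themselves. That would take sparse or capillary-restricted deletion with healthy collectors. If they stay normal, the indirect route becomes less likely.

6. Test an indirect explanation by confirming that abnormal lacteals are unrecombined, sampling earlier to see whether collectors deteriorate first, and measuring tracer drainage.

The evidence for this effect is mainly images of juvenile ear skin. The proportion of junctions affected is unknown, and impaired flow is a plausible but unmeasured cause. Lacteal damage has also been attributed to collector failure, but let your own time course establish whether and when it occurs.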